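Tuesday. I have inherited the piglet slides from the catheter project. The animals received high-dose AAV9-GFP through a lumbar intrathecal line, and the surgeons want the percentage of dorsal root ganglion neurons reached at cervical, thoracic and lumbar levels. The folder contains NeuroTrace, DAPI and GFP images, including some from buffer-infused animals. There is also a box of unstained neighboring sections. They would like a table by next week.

My instinct is to let NeuroTrace define a neuron, but that assumes expression leaves the stain intact. In heavily dosed mice, some of the greenest neurons are Nissl-negative. I don't know whether piglets do this. If they do, I would undercount just where delivery worked best.

So I need two passes on coded images. First I'll trace nucleated NeuroTrace cells without seeing GFP, which gives N. Then I'll open unsaturated GFP and look for untraced cells with convincing neuronal form and a nucleus, setting the doubtful ones aside. One cutoff from the buffer animals will give me P traced positives and A recovered positives. Each animal and level gets two columns, 100 × P/N and 100 × (P + A)/(N + A). The second is only a reasoned correction, and the columns may agree.

Neither pass can recover a dead neuron. I'll note crowded little nuclei as possible satellite cell nodules, keep them out of N, and send the spare sections for hematoxylin and eosin and blind lesion grading. Any damaged level gets labeled as a percentage of survivors, with its grade beside it.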